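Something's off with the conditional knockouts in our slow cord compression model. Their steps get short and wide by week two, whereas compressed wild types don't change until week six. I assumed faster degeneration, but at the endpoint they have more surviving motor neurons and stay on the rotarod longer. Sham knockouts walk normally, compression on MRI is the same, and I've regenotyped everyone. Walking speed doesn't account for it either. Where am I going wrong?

Probably in assuming that altered gait means degeneration. Your knockouts may have better motor function but more pain, since guarding also produces short, wide steps.

1. Run von Frey and tail flick at baseline and every two weeks, including shams. Use both, because thermal changes can come first.
2. Hypersensitivity alone won't prove guarding, so check whether a nonsedating analgesic restores stride.
3. Judge motor capacity against matched shams by rotarod and swim speed, since swimming unloads the paws. Keep both for the endpoint, as training might act as rehabilitation. Report gait and pain separately.

If pain doesn't explain it, try a ladder or narrow beam at weeks two and six. Fewer slips than compressed wild types would suggest compensation, as would earlier gait change predicting better rotarod performance. More slips would suggest proprioceptive or long tract dysfunction, so stain the dorsal columns for myelin and axons, and count VGLUT1 contacts on motor neurons. Failing that, map Cre expression, particularly in locomotor interneurons.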